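Read in a hurry, the L95D mutant of a horse virus's Rev protein says that Rev must cluster to export any RNA from the nucleus. Clustering fails, and so does export. But this mutant also fails to localize properly to the nucleus. Help it get there, and short transcripts are expressed again, with clustering still defective.

Now take ThsA, a bacterial enzyme that destroys the metabolite NAD+ on receiving a signal. Mutate its sensor pocket, and you expect a quiet control. In leaves, you can get an enzyme that kills tissue unprompted, possibly because the sensor also serves as a brake.

One mutant does too little and the other too much, but each differs from normal in a way its label omits.

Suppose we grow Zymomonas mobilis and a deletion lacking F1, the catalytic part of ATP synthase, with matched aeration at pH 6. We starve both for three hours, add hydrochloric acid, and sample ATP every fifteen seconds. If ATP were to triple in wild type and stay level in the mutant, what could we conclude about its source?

We would be trusting a label again. The deletion stands where L95D stood, and missing ATP where failed export stood. If the cells have lost other ways of making ATP, we will award the synthase too much. Unlike the overactive ThsA, this faulty control would look just as we had hoped.

And the starved F1 deletion does respond weakly to glucose, which needs no synthase to yield ATP. A deletion of the proton channel, FO, responds normally to glucose and still gives a small rise after acid. Neither oddity has been explained.

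So our result would be consistent with synthase activity, with general metabolic impairment not excluded. To go further, run both deletions beside wild type, splitting every starved batch into acid, mock and 5 mM glucose treatments. Read glucose first. Subtract a mutant's mock-corrected acid response only if it passes, treat the difference as provisional, and report its remaining rise as unexplained.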